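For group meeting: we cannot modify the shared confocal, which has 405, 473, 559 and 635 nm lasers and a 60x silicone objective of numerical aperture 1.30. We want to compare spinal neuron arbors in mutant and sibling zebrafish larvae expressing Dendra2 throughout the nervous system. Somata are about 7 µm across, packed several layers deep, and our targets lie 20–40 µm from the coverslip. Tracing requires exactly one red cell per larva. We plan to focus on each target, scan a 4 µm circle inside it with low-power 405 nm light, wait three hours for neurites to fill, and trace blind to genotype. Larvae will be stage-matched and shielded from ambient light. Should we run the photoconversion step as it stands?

The requirement is one red cell, so the deciding quantity is the conversion in its neighbours. Laterally, a 4 µm circle fits within a 7 µm soma. Shielding covers ambient conversion, while stage-matching and blinding protect the comparison.

Axially, the situation differs. Conversion at 405 nm is a one-photon process, and the pinhole restricts only detection. Light therefore converts Dendra2 throughout the cones above and below the focus, which here are filled with expressing cells.

The high aperture might dilute this light sufficiently. At NA 1.30 in tissue, the cone half-angle is about 70°, but a touching soma centred 7 µm above the focus subtends a half-angle of 30°. It intercepts roughly a quarter of the light and, allowing for shorter paths through it, could accumulate 15–20% as much red protein as the target. Lower power reduces both signals together, while saturating the target worsens the ratio. Since thin neurites must be detectable, such neighbours would probably be visible and would fill their own processes during the wait.

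Better confinement requires a nonlinear process. Dendra2 also undergoes primed conversion, in which blue light creates a short-lived intermediate that red or near-infrared light converts. Because both beams are needed, conversion should concentrate at their shared focus, provided priming is not saturated. The existing 473 and 635 nm lines could supply this without modification, although 635 nm is expected to be less efficient than near-infrared light, and the yield and confinement on this instrument are unmeasured.

The 405 nm step should therefore not be run as it stands. Replace it with simultaneous low-power 473 nm and strong 635 nm illumination inside the soma. First establish in a few larvae that this gives traceable arbors, then accept each experimental larva only if a z-stack at tracing sensitivity shows a single red soma.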